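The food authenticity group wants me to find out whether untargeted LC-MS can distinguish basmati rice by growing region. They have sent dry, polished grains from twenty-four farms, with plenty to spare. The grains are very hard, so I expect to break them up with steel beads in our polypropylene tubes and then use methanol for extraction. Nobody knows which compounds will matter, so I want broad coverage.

What will the methanol touch? If I add it right after grinding, it will soak a plastic surface freshly gouged by steel. That releases contaminants even from sturdy tubes, and they could suppress the very trace compounds that separate regions. Removing blank peaks from my table would not bring those compounds back.

The flour therefore has to change tubes while dry. I'll dry the grains to constant mass, grind them, and shake the free flour into a clean tube of known weight, keeping the beads out. I won't chase the last specks with a spatula or a rinse. After reweighing, I can add solvent. Dividing every peak intensity by the mass of flour received accounts for the loss, and rice is hardly scarce.

This precaution comes from hair analysis and has only modest support, though hard grains seem a reasonable fit. I'll check total signal and feature numbers in bead-milled blanks extracted both ways. I'll also look for repeating polymer peaks in the rice extracts, in case plastic fragments ride along.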